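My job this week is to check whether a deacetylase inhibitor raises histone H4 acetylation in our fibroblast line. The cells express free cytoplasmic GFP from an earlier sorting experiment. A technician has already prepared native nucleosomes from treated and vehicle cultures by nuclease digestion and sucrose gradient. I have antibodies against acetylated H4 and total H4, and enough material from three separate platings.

H4 sits in a stable complex and there is GFP in these cells, so is the GFP attached to my target? A terminal fusion can suppress a subunit's acetylation, and then I would want the untagged subunit, recovered through a partner. But this GFP is a separate protein, and the H4 in these nucleosomes is already native.

The ordinary blots will do. I'll measure acetylated and total H4 within the linear range, divide the first by the second for each sample, and compare inhibitor with vehicle across the platings.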